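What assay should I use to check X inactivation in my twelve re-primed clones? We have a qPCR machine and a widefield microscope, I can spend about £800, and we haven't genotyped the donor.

I'd use XIST RNA-FISH on all twelve, then confirm silencing in the best three or four by Sanger sequencing of expressed SNPs. FISH works well on a widefield and reveals mixed cultures, while sequencing shows whether the second X is actually silent.

1. Buy a ready-made, directly labelled human XIST probe set. Allow roughly £450 with buffers, leaving £350 for primers, reverse transcription and sequencing, but get quotes first.
2. Grow the clones on coverslips, collecting RNA and freezing vials at the same passage. Include female fibroblasts as a positive control and any male line as a negative.
3. Take z-stacks with a 60x or 100x oil objective and score 100 to 200 nuclei across several colonies. Shortlist clones with one cloud in at least 80 to 90%. Two clouds or diffuse signal suggest incomplete re-priming, while no cloud suggests erosion or failure to inactivate.
4. Genotype the donor yourself using one DNA sample. Sequence eight to ten common transcribed SNPs in normally silenced genes such as HUWE1, ATRX and POLA1, aiming for two or three heterozygous sites.
5. Sequence those sites in cDNA from DNase-treated RNA, with a no-RT control. One allele supports silencing. Two can mean either reactivation or a mixture of cells that silenced different Xs, particularly if you picked the clones before re-priming.

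If the SNPs are uninformative or ambiguous, use nascent RNA-FISH for HUWE1 alongside XIST. It needs no genotype, and one spot away from the cloud is the result you want. A second probe set could break your budget, so try borrowing one.

For a cheaper first pass, XIST qPCR will weed out negative clones, though it can miss partial loss. H3K27me3 staining is also a good substitute for XIST FISH if you already have the antibody. Neither proves silencing.

Recheck your chosen clones about every five passages, because a good clone can lose XIST within weeks. Expanding them in E8 rather than XAF (XAV939, activin and FGF2) may slow that loss.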